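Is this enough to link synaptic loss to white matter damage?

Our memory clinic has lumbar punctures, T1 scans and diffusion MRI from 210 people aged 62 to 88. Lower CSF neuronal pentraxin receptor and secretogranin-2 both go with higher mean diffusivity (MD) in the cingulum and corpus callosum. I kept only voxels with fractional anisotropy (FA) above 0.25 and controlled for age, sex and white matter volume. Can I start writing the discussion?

Best answer: Refit with ventricular size first. Large ventricles may dilute your proteins, and they also put more CSF into voxels labeled white matter. Water diffuses about four times faster in CSF, so a little contamination raises MD while FA stays above your cutoff. That could produce your negative slope, and controlling for white matter volume does not rule it out.

Extract total ventricular and intracranial volumes from the T1 scans. Regress the first on the second and standardize the residuals to get V. For each protein in each tract, run your model with and without V on identical participants, since one protein may hold while the other fades. Report both coefficients, their confidence intervals and the attenuation, 1 − (coefficient with V / coefficient without V). Then repeat without your cognitively impaired patients.

A stable coefficient supports an association independent of ventricular size. A much smaller one cannot be separated from ventricular enlargement, although it may still reflect real degeneration. Evidence for the mechanism is limited, so try eroded masks if you want to probe contamination.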